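How do you know that a reagent changed only what you meant it to change?

Botanists dose Arabidopsis buds with potassium iodide over several days to remove hydrogen peroxide. For reasons unknown, the mature petals also show more signal from superoxide, another oxidant. An altered cell shape might reflect either, so both need staining.

Microbiologists add catalase to honey to destroy peroxide, then see how much antibacterial activity disappears. But catalase can also weaken a second ingredient, methylglyoxal, making peroxide look more important than it is. The chemistry differs, but each treatment makes two changes that are easily read as one.

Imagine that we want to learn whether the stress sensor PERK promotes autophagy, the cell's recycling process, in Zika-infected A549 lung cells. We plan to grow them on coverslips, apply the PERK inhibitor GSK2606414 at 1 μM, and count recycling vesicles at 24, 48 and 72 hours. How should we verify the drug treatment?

PERK, like peroxide, is the intended target, so we should ask what lies next to it. The answer includes IRE1α, a fellow stress sensor. Analogy can't tell us which way it will move, but in this system the drug partly lowers its phosphorylation, a mark of activation, at 48 and 72 hours, though not at 24. The reason is unsettled. If IRE1α also promotes autophagy, a late loss of vesicles could flatter PERK.

As with the petals, measure both. At every counting time, blot PERK beside phosphorylated and total IRE1α, using infected and uninfected cells with and without drug. Read the sensors themselves, because their downstream messengers, ATF4 and spliced XBP1, fade while phosphorylation persists. Varying the dose doesn't separate the two effects here. Where both appear, say so, and repeat the counts with PERK depleted or with an unrelated inhibitor.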